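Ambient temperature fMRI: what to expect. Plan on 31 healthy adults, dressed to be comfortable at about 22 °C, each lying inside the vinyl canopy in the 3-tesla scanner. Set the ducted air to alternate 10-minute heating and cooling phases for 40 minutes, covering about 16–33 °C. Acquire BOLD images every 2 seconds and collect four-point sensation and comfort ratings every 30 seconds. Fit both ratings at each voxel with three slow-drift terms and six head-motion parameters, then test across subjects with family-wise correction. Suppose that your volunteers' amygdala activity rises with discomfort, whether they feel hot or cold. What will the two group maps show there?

A volunteer in your canopy feels the air change quickly, while their skin follows over minutes and their core temperature barely moves. They become uncomfortable late in heating, feel relief as cooling starts, and become uncomfortable again as they get cold. Sensation therefore cycles about every 20 minutes, while discomfort has a component at about 10 minutes.

Could heating make them overbreathe, lowering carbon dioxide and shifting BOLD in step with the ratings? A change of a few mmHg could rival a neural signal, but thermal hyperventilation generally needs a core temperature rise of roughly a degree. A few minutes of air near 33 °C will not produce that, and 16 °C air is far from cold-water shock. Small breathing changes may add noise, but they would affect grey matter broadly and are unlikely to create a focal amygdala effect.

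The ratings could also overlap, because your range extends further above 22 °C than below it. If people were only ever uncomfortable when hot, the model could hardly separate the two. However, lying still in moving 16 °C air should give some cold discomfort, and the relief at each reversal separates them further. Since both are fitted together, partial correlation costs precision without systematically handing the discomfort effect to sensation.

Slow scanner drift is the remaining concern. Three drift terms over 40 minutes should leave most of a 10-minute cycle intact, although residual slow noise will cost some sensitivity. Just make sure your software does not also apply a default high-pass filter of around 128 seconds, which would remove the effect.

Under your supposition, the comfort map should show the amygdala, with signal rising as comfort falls, provided the effect is large enough to survive correction. The sensation map should show little or nothing there, because once discomfort is accounted for, feeling hot or cold explains nothing further.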